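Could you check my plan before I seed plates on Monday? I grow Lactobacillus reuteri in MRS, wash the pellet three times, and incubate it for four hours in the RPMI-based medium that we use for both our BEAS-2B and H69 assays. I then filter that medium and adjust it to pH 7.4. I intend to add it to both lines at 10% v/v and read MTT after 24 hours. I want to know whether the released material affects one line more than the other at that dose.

Your plan is sound, and you can go ahead at 10%.

A shared dose causes trouble when the sample is spent MRS. That broth alone can halve the BEAS-2B signal at around 3% in a day, while H69 takes roughly ten times as much. In that situation, you would titrate plain broth to well below 1% and compare the lines only where both tolerated it. Your washes remove the MRS before collection, however, and the products end up in the cells' own medium. You have no broth ceiling to find.

1. Incubate, filter and pH-adjust some medium without bacteria, exactly as you do the sample.
2. Give each line 10% sample, 10% mock medium or no treatment, keeping serum equal. Include cell-free blanks.
3. At 24 hours, calculate viability as 100 × (treated − blank)/(untreated − blank).
4. Divide sample viability by mock viability for each line.

Repeat with independent bacterial cultures, and compare the two lines' ratios with confidence intervals. You can read a reproducible difference as a different response to the conditioned medium.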